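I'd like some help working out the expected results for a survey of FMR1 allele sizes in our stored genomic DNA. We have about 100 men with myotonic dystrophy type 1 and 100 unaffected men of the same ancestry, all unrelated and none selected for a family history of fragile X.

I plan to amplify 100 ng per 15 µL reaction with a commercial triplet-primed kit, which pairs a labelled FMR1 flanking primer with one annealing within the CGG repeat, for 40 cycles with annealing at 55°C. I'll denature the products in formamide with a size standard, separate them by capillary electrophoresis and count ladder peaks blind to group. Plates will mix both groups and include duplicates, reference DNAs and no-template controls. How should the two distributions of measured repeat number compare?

The detail that stands out is that your patients carry a second GC-rich triplet expansion, the CTG tract in DMPK, and one of your primers recognises a repeat instead of a unique sequence. Could it prime there and add peaks in only one group?

For that to matter, it would have to extend from a tract where it mismatches at every third base, and the product would have to acquire the fluorescent label. Priming on such a mismatched template is very poor, even at 55°C. The label is also on the FMR1 flanking primer, which has no matching site beside the DMPK repeat. Any stray extension would be unlabelled and at most linear, so it would neither appear on the trace nor compete appreciably with exponential FMR1 amplification. The DMPK expansion will not distort your sizing.

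The two distributions should therefore be essentially the same. DMPK is on chromosome 19 and FMR1 is on the X, and expansion at one does not drive expansion at the other. Each man should give a single ladder ending at his one allele. Expect a mode at about 29 to 30 repeats in both groups, with most alleles between roughly 20 and 40 and minor peaks that depend on ancestry. A few men per group may have intermediate alleles of 45 to 54 repeats, and you will most likely find no premutations. Duplicates should agree to within about one repeat.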